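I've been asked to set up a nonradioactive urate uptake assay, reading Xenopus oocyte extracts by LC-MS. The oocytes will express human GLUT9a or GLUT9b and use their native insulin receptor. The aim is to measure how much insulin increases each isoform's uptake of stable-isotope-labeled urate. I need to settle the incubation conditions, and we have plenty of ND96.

Changing detectors won't help if the cells don't respond. ND96 contains 2 mM K⁺, and in it GLUT9a shows no detectable insulin stimulation. Without K⁺, its uptake rises about threefold, overtaking GLUT9b in fold change.

So after expression in ND96, I'll swap the KCl for equimolar NaCl during both treatment and uptake (pH 7.4, around 25°C). I'll compare 1 μM insulin with none, subtracting matched water-injected oocytes. Because the swap moves the two baselines by different amounts, my table will list the buffer, the picomoles gained and the fold change.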